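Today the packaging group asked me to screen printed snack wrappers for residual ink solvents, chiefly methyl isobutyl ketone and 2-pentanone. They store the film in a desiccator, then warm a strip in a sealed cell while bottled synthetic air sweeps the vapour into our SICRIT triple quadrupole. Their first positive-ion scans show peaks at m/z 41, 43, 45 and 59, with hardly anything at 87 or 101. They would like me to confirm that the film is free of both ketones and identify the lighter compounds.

I cannot clear this film yet, because those light peaks could be the ketones themselves. Neither the film nor the gas brings much water. In such dry air the leading reagent can be an ion at m/z 29, thought to be N₂H⁺, and it protonates ketones so violently that hardly any survive. Subtracting the proton affinity of nitrogen, 494 kJ/mol, from a ketone's 810–840 gives about 320–350 kJ/mol. Water's value of 691 leaves just 120–150. So a plain full scan can look like a collision spectrum of MH⁺. Searching for NO⁺ adducts or matching an electron-ionisation library would mislead me.

I will begin with an empty cell, scanning from around m/z 10. Finding 29 beside 30 and 32, instead of the water clusters at 37 and 55, would confirm dry conditions.

The deciding measurement needs moisture. I will send about three quarters of the inlet flow through a pure-water bubbler, join it after the cell, and give it eight minutes or more. Then I can measure fresh strips and standards at the same humidity, using 87 and 101 and their hydrates at 105 and 119. While there, I will collect product-ion spectra of both protonated standards, trying 20 V in argon first.

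Next I will return to dry air, touch no source settings, and wait for a stable background. I expect much less signal but useful isomer information, since 2-pentanone should give strong 45 and branched ketones can favour 59, 41 or 43. If the main fragments match my product-ion spectra and the radical-cation marker at 58 is small, the explanation holds up. These dry references get their own folder.

To probe the reagent, I can pass selected 29 through CO₂ with no collision energy. Protonated CO₂ at 45 would point to N₂H⁺, though it would not rule out accompanying HCO⁺.

This chemistry is inferred and has been examined only for a few ketones and acids, so any ink esters will need their own standards in both modes.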